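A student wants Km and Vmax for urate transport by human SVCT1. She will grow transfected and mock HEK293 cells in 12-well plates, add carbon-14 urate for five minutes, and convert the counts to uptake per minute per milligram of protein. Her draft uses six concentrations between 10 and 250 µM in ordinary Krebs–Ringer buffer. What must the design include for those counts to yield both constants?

Each well's counts combine background and transport. Subtracting mock uptake leaves the rate at concentration S:

v = Vmax × S/(Km + S).

When S is far below Km, this becomes v ≈ (Vmax/Km) × S. Her doses therefore give mainly a ratio. Separating its terms requires millimolar urate, which dissolves poorly at neutral pH.

It dissolves at pH 10, and for unexplained reasons this transporter can maintain five-minute tracer uptake there, despite concerns about dianions or stress. She should verify that with 10 µM urate at pH 7.4 and 10, matching sodium and confirming stable pH and intact cells.

By the approximation above, equal rates imply equal ratios. Doubling both constants would give the same tracer counts, so Km need not be equal.

At S = Km, v is half of Vmax. A 1.5 mM dose reaches only about that point, so her estimates will remain loose.

If the comparison passes, she should extend to 1.5 mM in Krebs–Ringer with 20 mM CAPS at pH 10, confirm linearity with time, and report approximate constants for pH 10.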